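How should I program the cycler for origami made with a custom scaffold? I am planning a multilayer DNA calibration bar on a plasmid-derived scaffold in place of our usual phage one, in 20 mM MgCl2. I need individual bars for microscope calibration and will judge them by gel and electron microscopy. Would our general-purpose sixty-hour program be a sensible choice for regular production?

Anneal only where your bar folds, then chill it fast. With a few other origami designs, multi-day cooling is known to produce much more aggregate for essentially the same monomer, so check for that with your scaffold. Track scattered light at 350 nm from 67 °C downward in half-hour, one-degree steps, and pick the steps where it climbs strongly. For production, use 67 °C for 15 minutes, those steps, then 4 °C. Compare equal gel loads against the sixty-hour product and image the leading band. Switch if you get similarly plentiful, correctly shaped bars with less aggregate.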